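Dear colleague,

A lipid analyst would naturally expect a hexane wash to remove fat and leave ceramides in the methanol beneath. Yet some ceramide goes with the hexane, more so as the methanol gets wetter. The loss repeats with every extraction, because a cleanup can't distinguish contaminants from targets that behave like them.

Now to your plan.

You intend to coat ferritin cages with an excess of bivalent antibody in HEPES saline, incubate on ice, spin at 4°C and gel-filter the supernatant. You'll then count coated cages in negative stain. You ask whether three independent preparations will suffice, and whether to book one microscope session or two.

You too will discard a fraction chosen by solubility, and repetition can't expose a bias shared by every replicate. Your pellet is the hexane. If coated cages enter it, three preparations could agree beautifully on too little binding.

I suspect this because BAFF 60-mer, another multivalent particle, precipitates almost entirely on ice with excess atacicept, a bivalent receptor, and redissolves as intact, coated particles at room temperature. The mechanism is unknown and ferritin may differ. Before booking, chill and rewarm an aliquot, and compare pellet and supernatant on a gel. If a precipitate forms and clears, don't write it off as irreversibly crosslinked. Keep each cold pellet, redissolve it at room temperature, and schedule room-temperature column runs for all three preparations.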